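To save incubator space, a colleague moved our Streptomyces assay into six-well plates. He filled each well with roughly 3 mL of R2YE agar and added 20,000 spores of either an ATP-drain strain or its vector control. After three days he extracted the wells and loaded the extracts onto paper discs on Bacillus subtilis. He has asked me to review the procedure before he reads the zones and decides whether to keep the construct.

The main weakness is the number of spores for the food available. His inoculum is equivalent to more than 10⁵ spores on a standard 20 mL plate. Such crowding can induce antibiotics by itself, probably because nutrients run out early. The control then resembles the energy-drained strain, and equal zones would not justify abandoning the construct. I recommend repeating the work as follows.

1. Dispense exactly 3 mL of R2YE per well without added phosphate, leaving about 1 mM. Do not quieten the control with phosphate, because 5 mM can strongly repress both strains.
2. Match the ratio of 10³ spores per 20 mL by spreading 150 viable spores per well, for example 15 µL at 10⁴ per mL. This change matters most, so accept the slower coverage.
3. Include wells with 1,500 and 15,000 spores. Support for the density effect is limited, findings elsewhere are mixed, and scaling to wells is an assumption, so he must see where his own control turns on.
4. Grow at 28 °C and harvest separate wells at 48, 72 and 96 hours, extracting equal amounts from similarly covered areas.
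5. Dry and weigh mycelium from matching wells lined with cellophane, since an ATP drain can enlarge zones partly by increasing growth.
6. Select a density and time that give dependable growth and small control zones, then repeat that comparison independently. If the control is always strongly active, reduce the inoculum or harvest sooner.
7. Assay serial dilutions of extract and fit diameter against concentration as d = a + b·log₁₀(C). If the active compounds are similar, a diameter difference Δd implies a ratio near 10^(Δd/b).
8. Before rejecting the construct, analyse mycelium and agar extracts from both strains on a single LC-MS instrument. Large chemical differences can persist behind similar zones.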